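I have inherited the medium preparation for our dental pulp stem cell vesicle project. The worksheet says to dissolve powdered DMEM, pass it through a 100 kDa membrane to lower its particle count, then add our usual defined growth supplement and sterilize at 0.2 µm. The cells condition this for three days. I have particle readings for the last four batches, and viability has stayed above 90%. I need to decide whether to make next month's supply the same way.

What actually crosses that membrane? If it were serum, I would worry, because a 100 kDa cutoff removes most of its protein and much of its growth factor activity, which can slow stem cells without killing them. Here only DMEM goes through. Its salts, glucose, amino acids and vitamins pass freely, and the supplement goes in afterward, so the cells get their growth factors. I will make the supply as written and, as usual, subtract the particle count of identically processed cell-free complete medium from each harvest.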